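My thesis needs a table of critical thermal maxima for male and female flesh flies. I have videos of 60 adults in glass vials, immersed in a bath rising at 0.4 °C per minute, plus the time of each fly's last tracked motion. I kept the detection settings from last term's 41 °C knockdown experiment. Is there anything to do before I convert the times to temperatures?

Yes, check for overestimation. A threshold that scores static knockdown early can still score ramps late, probably because artifacts after coma outweigh overlooked twitches. At your rate, a bubble five minutes late adds 2 °C.

Set a fresh threshold from the maximum signal of dead flies taken through the full ramp. Replay any endpoint well past the collapse in activity. Then score some flies of each sex yourself and calculate automated minus manual values, separately for each assay. This reversal is thinly documented, so let those differences establish your bias before tabulating absolute temperatures.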